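A hasty reader, seeing neuronal firing change in S0859, would credit the bicarbonate transporters that it is meant to inhibit. Yet the drug can also shut down GABA-A receptor responses, which restrain firing, so the change need not reflect transport.

Uptake inhibitors invite a similar mistake. They reduce the number of DNA particles inside cells, but can also reduce surface attachment, for reasons unknown, making entry seem more strongly blocked than it is. Each measurement merges an intended action with an unintended one.

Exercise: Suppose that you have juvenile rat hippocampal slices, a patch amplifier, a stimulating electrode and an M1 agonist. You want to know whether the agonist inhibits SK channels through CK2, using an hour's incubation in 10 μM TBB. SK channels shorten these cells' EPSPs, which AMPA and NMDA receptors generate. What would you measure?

Solution: The convenient readout, EPSP decay, has multiple determinants, and a blocker affecting two would confuse their contributions. TBB corresponds to S0859, and decay to firing. The unintended action is a slowing of decay that can persist with SK blocked. It can leave the agonist little to add, falsely suggesting CK2 dependence, and baseline normalisation conceals it. Laboratories disagree about this, so look for it by applying TBB after apamin.

Measure SK current itself. In 1 μM TTX and 10 μM XE-991, step from −50 to +10 mV for 100 ms. Record the return tail at baseline, in agonist and in 100 nM apamin. Credit CK2 only if a larger fraction of apamin-sensitive current survives the agonist in TBB than in vehicle.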